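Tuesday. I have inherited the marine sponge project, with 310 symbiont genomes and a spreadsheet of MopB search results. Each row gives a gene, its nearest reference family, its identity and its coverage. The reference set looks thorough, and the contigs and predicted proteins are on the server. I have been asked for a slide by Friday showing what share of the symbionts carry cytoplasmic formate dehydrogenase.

A quick tally would risk presenting symbionts as formate dehydrogenase carriers when all they have is complex I. Its NuoG subunit resembles the enzyme along much of its length, and losing one metal ligand costs almost nothing in score. Having NuoG in the reference set therefore won't protect me.

Could I inspect just the weak matches? No, a strong score doesn't tell me which residue sits at that position. Every row needs checking.

I'll search the contigs, since the predicted proteins may stop at selenocysteine, and translate the genes through that codon. Then I'll align everything with known enzymes and NuoG. A solved structure will show me the ligand column, so that I don't pick an iron-sulfur cysteine by mistake. Cysteine or selenocysteine stays, a clear absence goes, and anything unreadable is unresolved.

I'll compare those calls with a tree and the flanking genes. If many genomes have complex I but seemingly no NuoG, I need broader references.

The slide will show retained carriers over 310, with and without unresolved cases, plus the share of hits removed. I can't guess that share beforehand, and I'll claim only genetic potential.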